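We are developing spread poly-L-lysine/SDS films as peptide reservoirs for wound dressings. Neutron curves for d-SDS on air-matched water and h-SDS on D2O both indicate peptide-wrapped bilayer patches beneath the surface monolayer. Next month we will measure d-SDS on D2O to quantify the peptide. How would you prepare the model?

Allow for the patches being undetectable next month. Isotopic composition may change their coverage, so two matching contrasts cannot predict another. Simulate from zero to beyond your estimate, starting without the bilayer and its attached peptide but retaining monolayer-bound peptide. Share monolayer parameters and all thicknesses, then fit both patch volume fractions per contrast, allowing zero. Keep them separate only if that clearly beats full sharing. This effect is not established for polylysine, so check each composition with repeat films and ellipsometry, and report zero as no extended structures resolved.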